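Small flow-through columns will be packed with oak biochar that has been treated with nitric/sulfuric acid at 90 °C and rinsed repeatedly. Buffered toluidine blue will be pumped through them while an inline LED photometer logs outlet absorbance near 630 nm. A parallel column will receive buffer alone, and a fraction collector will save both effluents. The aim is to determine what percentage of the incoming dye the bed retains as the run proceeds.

Ordinarily we would subtract the buffer column's trace and treat the missing signal as retained dye, but that assumes an unchanged dye spectrum. Even rinsed, strongly oxidized char can release fragments that apparently bind dye and displace its band about 35 nm redward. Escaping dye would probably be undercounted, whatever baseline we subtract.

We will therefore first scan early, middle and late dye-containing fractions, subtract spectra of time-matched buffer effluent, and require the feed's peak position and shape within replicate scatter. Because the mechanism is inferred and its extension to columns is reasoned, we will also spike solid-free buffer effluent with known dye concentrations and compare corrected spectra with standards.

Only if shape and response agree will we calculate retention at each time as 100 × (C0 − Cf)/C0, where C0 is feed concentration and Cf is outlet concentration. Otherwise, we will report the leaching and spectral change and declare the trace nonquantitative. Changing the LED is no remedy, since bound dye may absorb differently. Quantification would then require chromatography validated by spike recovery.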